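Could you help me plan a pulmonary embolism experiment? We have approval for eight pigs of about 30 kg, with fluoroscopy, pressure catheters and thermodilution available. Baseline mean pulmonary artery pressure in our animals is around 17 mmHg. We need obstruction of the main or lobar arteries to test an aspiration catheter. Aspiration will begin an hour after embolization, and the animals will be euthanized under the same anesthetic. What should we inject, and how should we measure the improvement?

Use autologous clot. The choice of material becomes difficult when obstruction and severe hypertension must last for weeks, because pigs dissolve their own clot. That is when repeated injections of long silk strands are useful. Your obstruction has to last only an hour, which clot will do, and fresh clot is what your catheter is meant to remove.

1. After inducing anesthesia, draw venous blood before giving any heparin. Let it clot in sterile tubing about as wide as the target artery, allowing an hour or more for a firm cast. Keep the clotting time the same for every pig.
2. Hold inspired oxygen and anesthetic depth steady, and maintain normocapnia, so that changes in vascular tone do not pass for a treatment effect.
3. Record baseline mean pulmonary artery pressure (mPAP), systemic pressure, cardiac output and left ventricular end-diastolic pressure (LVEDP). Take an angiogram.
4. Deliver clot segments through a large venous sheath, pausing after each for the pressures to settle.
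5. Stop when the target artery is occluded. Stop earlier if cardiac output falls or mean systemic pressure drops below 60 mmHg, since an unadapted right ventricle can fail abruptly.
6. Wait the planned hour, then repeat the measurements and angiogram immediately before aspiration. These are your pretreatment values.
7. Aspirate, record the blood lost, and measure everything again at fixed times. Calculate resistance in Wood units as (mPAP − LVEDP) / cardiac output, using mmHg and L/min.
8. At necropsy, open the pulmonary arteries and look for residual clot, distal fragments and wall injury.

Report the change in resistance alongside angiographic reopening. Pressure can drift down without treatment, so randomize some pigs to catheter placement without aspiration and measure them on the same schedule.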